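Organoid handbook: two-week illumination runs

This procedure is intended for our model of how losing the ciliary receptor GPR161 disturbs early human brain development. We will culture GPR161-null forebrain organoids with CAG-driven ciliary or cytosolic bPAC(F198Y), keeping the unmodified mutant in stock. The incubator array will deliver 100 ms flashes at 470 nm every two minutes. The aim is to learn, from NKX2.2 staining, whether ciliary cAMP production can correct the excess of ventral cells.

1. Label both bPAC lines as treatments. On this schedule cytosolic bPAC also reduces ventral progenitors, so using it as the baseline can conceal a ciliary rescue.
2. Shield a matched plate of each line, because each construct's light response must be measured against its own dark cultures.
3. Flash the mutant without bPAC alongside them. It supplies the negative control, since light alone leaves fate unchanged.
4. Count NKX2.2-positive fractions. A cytosolic value below the lit parent's confirms an active construct.
5. Record any ciliary rescue as evidence of sufficiency only.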